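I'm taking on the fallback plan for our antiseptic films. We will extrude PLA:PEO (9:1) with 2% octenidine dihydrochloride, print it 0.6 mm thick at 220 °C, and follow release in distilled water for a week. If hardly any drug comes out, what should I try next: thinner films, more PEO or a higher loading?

All three options change the specimen while trusting a solvent picked for an ingredient that hadn't yet been processed. If making the product also makes that ingredient less soluble, every redesign runs into the same cap.

Our printing step can do just that to octenidine, perhaps by removing HCl, while sparing its activity. I could spend weeks reformulating films that were already capable of releasing their load.

My next move should be to secure sink conditions for the heated drug and retest the same formulation. I'll mimic extrusion on some powder, add five minutes at 220 °C, and find its solubility at 37 °C in 2 wt% Tween 20. Each film gets 20 mL, increased if necessary to hold triple its load. High release there would implicate the water. I'll reformulate for retention only if release stays low in Tween and extraction finds the drug still inside.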